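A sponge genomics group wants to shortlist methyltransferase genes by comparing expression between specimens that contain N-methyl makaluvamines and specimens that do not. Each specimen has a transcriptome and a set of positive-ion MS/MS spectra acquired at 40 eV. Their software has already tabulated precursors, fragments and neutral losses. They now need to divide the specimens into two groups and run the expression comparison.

The grouping needs a signal that depends on methylation. An N-methyl compound can release •CH₃, but a methyl-free core also releases •CH₃ and CH₄, apparently by rearranging. Grouping on those losses could therefore mix nonproducers with producers and blur expression differences.

Replacing hydrogen with methyl, however, adds 15.0235 − 1.0078 = 14.0157 Da before fragmentation. The precursor and core-retaining fragments must both carry it, moving the core from m/z 188.0818 to 202.0975. Define putative producers by that paired shift, allowing for other substituents, or by reference spectra. Omit unresolved specimens, and check this unvalidated rule against makaluvamines I and A.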